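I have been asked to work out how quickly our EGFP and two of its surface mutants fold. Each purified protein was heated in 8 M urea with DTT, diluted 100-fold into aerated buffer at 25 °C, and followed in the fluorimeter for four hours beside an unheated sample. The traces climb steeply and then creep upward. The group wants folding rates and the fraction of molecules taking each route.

Traces like these arise as mature molecules refold and light up, but a purified stock can apparently also hold immature protein that refolds and only then finishes its chromophore. That typically supplies 10–20% of recovery, at about 0.02 min⁻¹ for GFP. If I called it proline-limited folding, I would understate that rate roughly eightfold.

So I need each protein's own maturation rate. I will repeat the denaturation with 5 mM dithionite, dilute into aerated buffer without it, record about five half-times, and fit F = A[1 − exp(−kmat·t)].

Then I will fit the original, bleach-corrected traces with three such terms, leaving the slowest rate, k3, free and keeping that term only if the data support it. If k3 matches kmat within uncertainty, I will report folding fractions of A1/(A1 + A2) and A2/(A1 + A2), listing A3 separately as maturation. A mismatch would send me looking for aggregation or trapped intermediates. Matching rates are only indirect evidence, so I should also check that removing oxygen suppresses the creep.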